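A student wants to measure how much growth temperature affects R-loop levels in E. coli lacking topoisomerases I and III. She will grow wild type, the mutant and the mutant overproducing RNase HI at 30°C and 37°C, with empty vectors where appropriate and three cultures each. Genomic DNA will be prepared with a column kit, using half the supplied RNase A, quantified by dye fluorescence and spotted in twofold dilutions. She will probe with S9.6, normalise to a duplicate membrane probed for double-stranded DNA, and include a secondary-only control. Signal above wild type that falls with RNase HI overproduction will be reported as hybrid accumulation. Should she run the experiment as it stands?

Three cultures, empty vectors and twofold dilutions should handle variation, plasmid effects and saturation reasonably well. The duplicate membrane corrects for DNA loading, and the secondary-only control catches nonspecific detection. Neither tells her what S9.6 itself has bound.

That matters because S9.6 also recognises double-stranded RNA, albeit more weakly than hybrids. A growing E. coli cell contains roughly five to ten times as much RNA as DNA, much of it folded, while hybrids occupy only a small fraction of the genome. If just 1% of the RNA survives purification, it amounts to 5 to 10% of the DNA mass, potentially far more than the hybrids. Reducing RNase A may help preserve R-loops, but duplex RNA is relatively resistant to that enzyme, and columns can retain it. Her DNA normalisation would not correct for this.

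Would wild type provide the right background? Only if carryover were equal, and severe supercoiling defects can alter transcription, including antisense transcription, and RNA processing. RNase HI overproduction looks like a specificity control, but it acts in living cells and relieves the mutant's underlying defects, so abnormal RNA could fall along with the hybrids. Temperature changes those defects too. The mutant probably does accumulate R-loops, but she wants the size of a temperature effect, which a variable RNA background could substantially distort.

I would not run it unchanged. I can't say that RNA will dominate, but the risk is substantial and her controls wouldn't reveal it. She should treat the purified samples with RNase III, under magnesium conditions that spare hybrids, then split each for incubation with or without RNase H before spotting. The signal removed by RNase H, normalised to DNA, is what she should compare between 30°C and 37°C.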